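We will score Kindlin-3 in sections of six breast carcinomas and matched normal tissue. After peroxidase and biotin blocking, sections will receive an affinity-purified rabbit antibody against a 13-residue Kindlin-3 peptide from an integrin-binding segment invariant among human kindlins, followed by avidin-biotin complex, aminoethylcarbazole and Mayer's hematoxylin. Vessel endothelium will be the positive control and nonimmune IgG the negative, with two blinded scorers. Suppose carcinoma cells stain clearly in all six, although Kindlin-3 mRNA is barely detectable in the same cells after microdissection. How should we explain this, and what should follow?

Let's start with what peptide immunostaining relies on: either the epitope is unique, or the tissue lacks the protein's relatives. A shared epitope might serve in blood cells, where Kindlin-3 dominates. But our 13 residues are identical in all three kindlins, and breast tissue contains the others. Kindlin-1 is epithelial, and Kindlin-2 is widespread, including in many carcinomas. Ordinary amounts of either could supply the whole signal, and affinity purification simply enriches antibodies against the shared sequence.

Would our controls notice? Endothelium is rich in Kindlin-2, so it would stain either way. Nonimmune IgG tests general stickiness, and the blocking steps address peroxidase and biotin. Even peptide competition would abolish staining of all three kindlins alike.

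Could we instead have stable Kindlin-3 protein from scarce message, or RNA degraded during microdissection? Both are possible, and housekeeping transcripts would test the second. But we would need that to happen in all six tumours, whereas cross-reaction is expected from the sequence, and Kindlin-3 is mainly haematopoietic.

So we should read the staining as most likely Kindlin-1, Kindlin-2 or both, with the low Kindlin-3 mRNA probably correct. We cannot report Kindlin-3 expression from this antibody. Before scoring, we should switch to one against a divergent region and validate it on identically fixed cells expressing each kindlin separately, plus a Kindlin-3 knockout. Infiltrating leukocytes make a better internal positive control. We should also measure FERMT1 and FERMT2 alongside FERMT3 in the microdissected RNA. We would expect specific staining in leukocytes, with little or none in carcinoma cells.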